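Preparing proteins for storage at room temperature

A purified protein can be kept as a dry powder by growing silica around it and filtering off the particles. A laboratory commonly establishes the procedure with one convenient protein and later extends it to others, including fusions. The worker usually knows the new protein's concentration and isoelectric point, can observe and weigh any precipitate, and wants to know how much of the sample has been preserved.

Judging by the precipitate alone can badly overstate success. Magnesium chloride, for example, may make a reaction look productive although most protein is still in solution. Copying the established buffer is also risky. The standard 50 mM Tris at pH 7 suits proteins with a pI near 9, but acidic and near-neutral proteins may give practically no filterable powder, even when joined to a basic domain. Weak attraction to anionic silica is the likely, though unproven, cause.

For such proteins, begin with 50 mM glycine at pH 7.4, omitting Tris and additives. Capture can then approach completion. The pH needs watching because glycine has little buffering capacity in this range.

Since pI is an imperfect predictor and glycine is little tested, always screen it at 1 mL against Tris with and without 20 mM calcium chloride, including blanks. Add prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mg/mL protein, leave for an hour, pellet at 14,500 × g and wash with water. Assay the liquids, and carry forward the condition that maximises 1 − (unpelleted protein mass, including the wash)/(starting protein mass).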